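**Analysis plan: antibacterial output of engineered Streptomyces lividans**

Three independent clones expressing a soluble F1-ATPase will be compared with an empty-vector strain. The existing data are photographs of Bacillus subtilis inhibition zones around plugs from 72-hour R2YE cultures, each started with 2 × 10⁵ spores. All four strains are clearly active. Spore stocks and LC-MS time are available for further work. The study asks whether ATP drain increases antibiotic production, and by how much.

A quick verdict from these photographs could understate the effect or wrongly declare it absent. At this inoculum, the control may have been induced by crowding, probably through nutrient exhaustion. We would then be comparing two kinds of energy shortage. The primary comparison will therefore use new plates with about 10³ spores.

**Cultures.** Each 9 cm dish will hold 20 mL of R2YE with no added phosphate, leaving about 1 mM. Phosphate will not be used to lower the background, since it also represses engineered strains. We will spread 100 µL of suspensions containing 10⁴ viable spores per mL.

**Density check.** Because the density effect has little evidence behind it and is inconsistent across laboratories, every strain will also be plated at 10⁴ and 10⁵ spores. Control zones will be plotted against inoculum.

**Sampling.** Plates will be held at 28 °C, and plugs will come from areas of similar coverage at 48, 72 and 96 hours.

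**Choice of conditions.** We will retain 10³ spores and 72 hours if all strains grow reproducibly and control zones are small. A strongly active control will prompt a lower inoculum or earlier sampling. An independent experiment will confirm the chosen comparison.

**Effect size.** Serial extract dilutions will provide the slope b in d = a + b·log₁₀(C), relating diameter to concentration. Each clone's ratio to the control will be estimated as 10^(Δd/b), where Δd is their diameter difference, assuming similar active compounds. Dry biomass from parallel cellophane cultures will be reported alongside it, because ATP drain can promote growth.

**Negative results.** Matching zones will not be accepted as equal production until mycelium and agar extracts have been compared on a single LC-MS instrument. ATP depletion will be described as inferred unless we measure it.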